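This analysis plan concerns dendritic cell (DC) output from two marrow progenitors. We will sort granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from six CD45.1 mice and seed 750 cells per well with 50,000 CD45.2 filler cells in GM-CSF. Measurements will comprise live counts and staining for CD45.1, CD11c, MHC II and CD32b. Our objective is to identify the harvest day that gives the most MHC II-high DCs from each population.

Maintain GMP cultures for three weeks, provisionally harvesting on days 16–21, and harvest MDP cultures around day 7. GMP-derived DCs, which are mainly CD32b+, peak after the second week, so a conventional day 6–9 endpoint would underestimate their output. We will renew half the medium every three to four days and count replicate wells on days 7, 14, 17 and 21, since the expected timing has only one laboratory's support. Each population's harvest day will be the one that maximizes live cells × donor fraction × DC fraction among donor cells.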